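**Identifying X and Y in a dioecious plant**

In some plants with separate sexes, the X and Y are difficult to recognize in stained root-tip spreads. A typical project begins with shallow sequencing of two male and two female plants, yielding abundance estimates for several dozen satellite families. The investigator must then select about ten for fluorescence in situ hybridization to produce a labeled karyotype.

Allocate at least half the probes regardless of sex bias, including both highly and moderately abundant tandem families (roughly 0.1–0.25% of the genome for the latter). Male/female ratios overlook useful markers because autosomal copies dilute Y enrichment, and equal quantities may occupy different sites on X and Y. Even the highest ratio, with megabases of excess, can reflect autosomal polymorphism. Fill the remaining places with biased families, most abundant first, retaining rare ones with at least twofold male enrichment or no female reads as possible Y-exclusive probes. Evidence for this split is limited, so verify patterns in several plants per sex.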